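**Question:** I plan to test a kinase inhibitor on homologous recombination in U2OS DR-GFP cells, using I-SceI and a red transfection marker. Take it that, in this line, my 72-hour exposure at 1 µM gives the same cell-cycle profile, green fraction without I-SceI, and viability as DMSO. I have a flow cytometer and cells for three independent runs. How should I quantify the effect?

**Best answer:** Most people would worry about losing the S and G2 cells that perform recombination, but your unchanged cycle profile disposes of that.

A subtler issue with any cell-made readout is that the treatment may generate signal by itself. Birabresib can do so in EJ2-GFP cells, where nuclease-independent fluorescence can disguise inhibited repair. Such masking requires background to rise under the drug. Yours is the same as with DMSO, in the relevant line at the relevant dose and time, so the standard comparison applies.

Transfect, treat, and measure the green percentage at 72 hours. Normalise to transfection efficiency, divide drug by DMSO within each run, and report the three ratios with their mean and spread.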